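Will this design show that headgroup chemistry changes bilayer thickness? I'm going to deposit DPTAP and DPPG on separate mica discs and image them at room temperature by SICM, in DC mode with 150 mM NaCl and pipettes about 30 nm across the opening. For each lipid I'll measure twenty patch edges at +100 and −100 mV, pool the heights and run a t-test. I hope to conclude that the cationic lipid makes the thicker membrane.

No. You should expect a large difference even if both membranes are about 5 nm thick: the pooled height will be near 9 nm for DPTAP and near 3 nm for DPPG. Each lipid differs in charge from mica, making its apparent height depend on bias. The two polarities do not straddle the truth symmetrically, so pooling leaves a systematic error that a t-test cannot recognise.

You can see the effect by rescanning one edge at +100, −100 and +100 mV, pipette relative to bath, with 2–5 minutes of settling after each switch. Look for a reversible change at the mica step while any stacked step stays constant. Similar DPPG readings would not validate the height, as both can be low.

Using +100 mV alone gets within about 1 nm, but your real difference could be smaller than that. Base the comparison on steps between stacked layers of each lipid. If either fails to stack, measure both by AFM in your imaging buffer at about 100 pN, checking against their expected molecular heights.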